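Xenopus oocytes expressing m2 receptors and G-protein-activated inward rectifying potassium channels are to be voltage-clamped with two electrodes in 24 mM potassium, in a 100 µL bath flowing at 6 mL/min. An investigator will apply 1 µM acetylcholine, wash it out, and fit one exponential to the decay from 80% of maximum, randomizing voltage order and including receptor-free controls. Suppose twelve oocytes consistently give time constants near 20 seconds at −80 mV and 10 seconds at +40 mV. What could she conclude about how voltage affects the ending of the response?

We can start by asking whether the decay is timing the oocyte or the plumbing. A flow of 6 mL/min is 100 µL per second, so the bath turns over about once a second. With good mixing, 1 µM acetylcholine falls a hundredfold in roughly five seconds. The unstirred layer adds a little, since diffusion across 50 µm takes a few seconds, and starting the fit at 80% skips much of this initial lag.

For washout to set the decay, acetylcholine would have to linger for 10 to 20 seconds, several times longer than we estimate. Flow is also identical at both voltages. Rebinding near the membrane could stretch the decays somewhat, but to stretch them unequally it would need binding or signalling to depend on voltage already. A shared delay would tend to shrink the ratio.

Next we can ask whether the currents are comparable. In 24 mM potassium, reversal is around −35 mV, so we have inward current at −80 mV and a rectified outward current at +40 mV, on top of endogenous currents. Rectification settles far faster than these decays, so it changes amplitude without changing the time constant. Baseline drift would have to be a sizeable fraction of the response and repeat across twelve oocytes to produce a twofold difference. Randomized order and the receptor-free controls make that unlikely.

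She can therefore conclude that the response ends about twice as fast at +40 mV as at −80 mV, with deactivation rates of about 0.1 and 0.05 per second. Those rates describe the whole pathway, including acetylcholine release, GTP hydrolysis and channel closure. Faster agonist dissociation from the depolarized receptor is a plausible explanation, but assigning the effect to that step would take a separate measurement, such as ligand dissociation.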